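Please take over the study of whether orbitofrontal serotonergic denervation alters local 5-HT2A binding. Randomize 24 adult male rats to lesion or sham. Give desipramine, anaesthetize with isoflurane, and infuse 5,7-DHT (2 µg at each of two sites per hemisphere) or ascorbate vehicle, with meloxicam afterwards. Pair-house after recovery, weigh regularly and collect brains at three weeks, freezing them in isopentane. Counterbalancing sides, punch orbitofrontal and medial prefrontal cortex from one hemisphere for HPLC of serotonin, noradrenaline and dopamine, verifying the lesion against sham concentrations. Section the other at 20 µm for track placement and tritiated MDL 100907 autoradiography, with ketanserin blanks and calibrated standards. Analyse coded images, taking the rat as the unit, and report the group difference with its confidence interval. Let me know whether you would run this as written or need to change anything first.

Picture us three weeks on, with convincing serotonin depletion, clean blanks and a misleading binding result. One route would be damage to other transmitter systems, since 5,7-DHT can enter catecholamine terminals. Desipramine protects noradrenergic fibres, and we measure both noradrenaline and dopamine, so substantial collateral loss would be visible. Both groups receive desipramine, isoflurane and meloxicam, and these will have cleared long before collection. The medial prefrontal punches tell us whether the lesion spread.

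A less visible route is that we verify depletion in one hemisphere and measure binding in the other. A failed infusion on the imaged side could dilute an effect. However, each side receives two infusions, tracks are checked on the imaged side, and sides are counterbalanced. Frequent delivery failures would also show in the HPLC samples, so the remaining risk is modest noise. Needle injury is matched by the shams, and gross toxin damage would be apparent in the sections. Regrowth is covered because we measure serotonin at the same time point as binding.

Could the ligand mislead us? Lower serotonin might reduce competition and mimic extra receptors, but MDL 100907 is a high-affinity antagonist, and routine section washing removes endogenous transmitter. Ketanserin has other targets, yet in a blank it only reveals sites that the selective radioligand also occupies. Cortical 5-HT2A receptors lie mainly on local neurons, so destroying serotonergic terminals does not itself remove the measured sites. Tritium quenching varies with white matter content, but we are comparing the same grey matter region across groups. Freezing unfixed tissue in isopentane suits both assays.

I would run this as written, and I am fairly confident that the risk of a misleading result is low. We will report the difference in orbitofrontal 5-HT2A binding at three weeks alongside the measured depletion. Little or no change would be a credible biological outcome, with the confidence interval showing how large an effect we could have missed.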